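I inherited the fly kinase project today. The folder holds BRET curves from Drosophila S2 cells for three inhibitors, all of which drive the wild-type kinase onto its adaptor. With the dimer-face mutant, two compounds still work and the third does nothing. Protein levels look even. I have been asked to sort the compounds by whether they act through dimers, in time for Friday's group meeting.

Before sorting anything, I need to know whether compound three still binds the mutant. Changing the dimer face could disturb the pocket for just one inhibitor, so the other two cannot vouch for it. I'll run tracer displacement for all three on both purified domains, with protein well below the IC50s, and use each domain's own tracer Kd in Ki = IC50 / (1 + [tracer]/tracer Kd). If Ki rises, my negative is confounded and I'll dose higher. I can classify a compound only if its affinity holds and the mutant forms no dimers in treated cells.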